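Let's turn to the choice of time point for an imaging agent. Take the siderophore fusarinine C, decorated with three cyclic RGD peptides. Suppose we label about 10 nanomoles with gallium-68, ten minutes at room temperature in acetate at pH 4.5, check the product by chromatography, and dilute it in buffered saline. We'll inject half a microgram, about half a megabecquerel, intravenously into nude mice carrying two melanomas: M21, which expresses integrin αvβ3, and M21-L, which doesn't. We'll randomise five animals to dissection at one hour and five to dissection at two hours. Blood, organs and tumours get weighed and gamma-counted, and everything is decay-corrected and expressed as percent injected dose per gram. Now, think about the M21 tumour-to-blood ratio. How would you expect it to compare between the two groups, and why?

I picture the tracer entering the blood as a small, hydrophilic molecule. Within minutes it spreads through extracellular fluid, and the kidneys begin removing it. In M21 it meets αvβ3, and its three RGD arms favour rebinding, with some bound tracer being internalised. During the second hour, free molecules keep leaving in urine while bound ones mostly stay put.

Is the gallium still attached by then? If it moved to transferrin, blood activity would linger and flatten the ratio. But fusarinine C holds gallium tightly through three hydroxamates, and most tracer is excreted long before appreciable exchange is likely, so I expect little effect.

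Could it find the receptors already full? Half a microgram is roughly 0.15–0.2 nanomoles, and a few percent per gram in tumour amounts to only several nanomolar. I doubt that would saturate an integrin-rich tumour, and both groups receive the same mass anyway.

I also wonder whether enough signal survives. With a 68-minute half-life, about 29% remains at two hours. Even 0.2 g of blood at 0.1% injected dose per gram would contain roughly 30 becquerels, which is countable if measured promptly. Decay itself cancels from the ratio.

So I expect a higher M21 tumour-to-blood ratio at two hours, perhaps roughly double, because blood clears faster than the tumour releases bound tracer. Tumour uptake itself may stay level or fall somewhat, while M21-L should remain much lower at both times.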